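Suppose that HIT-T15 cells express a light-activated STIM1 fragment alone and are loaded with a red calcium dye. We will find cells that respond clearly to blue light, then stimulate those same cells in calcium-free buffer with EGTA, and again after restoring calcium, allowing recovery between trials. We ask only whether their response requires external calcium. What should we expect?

The tool varies in amount between cells and depends on a partner that the experimenter does not control. In such systems, output need not follow dose. Indeed, high expressers in HIT-T15 give smaller responses, although HEK293T cells respond almost uniformly. A poor ratio of actuator to Orai is the probable reason, and adding matching channel largely removes the trend.

This could mislead us if we compared groups with different expression, or judged the tool by its brightest cells. Here, however, each cell is a proven responder and serves as its own control. Expression may influence which cells qualify, but it cannot make a response vanish and return with the buffer.

Since Orai admits calcium across the plasma membrane, expect the rise to disappear in EGTA and reappear with calcium. Run the three trials as described.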